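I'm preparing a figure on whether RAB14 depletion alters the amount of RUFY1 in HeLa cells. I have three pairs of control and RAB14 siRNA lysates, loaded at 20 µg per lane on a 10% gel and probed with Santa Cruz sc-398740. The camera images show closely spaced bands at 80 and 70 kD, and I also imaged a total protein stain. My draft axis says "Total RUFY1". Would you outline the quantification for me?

Your axis will need to read "Long-isoform RUFY1", because only the 80 kD band belongs in this measurement. The 70 kD species this antibody picks up in HeLa is non-specific: it shares the short isoform's position yet stays put when RUFY1 is silenced. Were it constant and half of your control signal, a 60% decrease would show up as just 30%.

1. Check that you can outline the upper band without catching the lower. Otherwise, rerun the samples for longer, ideally on an 8% gel.
2. Integrate the upper band and subtract background from an equal area containing neither band.
3. Normalize to each lane's protein stain, then to the average of that blot's normalized controls.
4. Run control lysate alongside a knockdown of all RUFY1 isoforms, as your RAB14 siRNA cannot establish band identity. Support for the assignment is still slim, so look for a steep loss at 80 kD with your own vial.

If your conclusion requires total RUFY1, reprobe with an antibody for which both bands pass that test.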